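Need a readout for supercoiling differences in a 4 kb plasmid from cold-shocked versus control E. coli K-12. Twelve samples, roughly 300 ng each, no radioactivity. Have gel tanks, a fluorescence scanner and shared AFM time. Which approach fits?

Use a chloroquine agarose gel, which resolves topoisomers in all twelve samples at once. AFM would be slower and less sensitive.

1. Load 100 to 150 ng each on a long 1% gel, with 2.5 µg/ml chloroquine in both gel and TBE. Include relaxed and nicked markers.
2. Run at 2 to 3 V/cm for about 18 hours, recirculating the buffer.
3. Wash out the chloroquine for an hour or two, stain with SYBR Gold and scan.
4. Compare intensity-weighted band centers. A shift of one topoisomer is about 0.0026 in superhelical density.

Cold shock should transiently increase negative supercoiling, giving faster migration here. If the bands bunch together or the direction is ambiguous, run the remainder at 10 µg/ml or in two dimensions.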